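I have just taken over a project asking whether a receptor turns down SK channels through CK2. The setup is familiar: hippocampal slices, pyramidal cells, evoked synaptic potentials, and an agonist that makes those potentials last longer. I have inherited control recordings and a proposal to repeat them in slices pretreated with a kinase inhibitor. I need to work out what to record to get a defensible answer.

Suppose the agonist stops working on EPSPs. Would I believe it? CK2 inhibitors can prolong them even without functioning SK channels, so I might simply have hit a ceiling, which dividing by the pretreated baseline would disguise. Reports conflict, so I'll try the inhibitor alone, then repeat that after apamin.

My answer has to come from voltage-clamp tail currents. I'll record baseline, agonist and finally 100 nM apamin, subtract the apamin value from both others, and divide agonist by baseline. I'll credit CK2 if the inhibitor brings that fraction closer to 1 than vehicle does.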